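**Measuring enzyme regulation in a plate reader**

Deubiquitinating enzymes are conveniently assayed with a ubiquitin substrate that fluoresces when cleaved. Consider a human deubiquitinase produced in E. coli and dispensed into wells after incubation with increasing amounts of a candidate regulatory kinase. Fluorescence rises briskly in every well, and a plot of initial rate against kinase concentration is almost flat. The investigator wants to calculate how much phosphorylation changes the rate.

A zero-kinase well measures the enzyme as the bacterium left it, which is not necessarily unphosphorylated. Host Ser/Thr kinases may already have supplied an activating phosphate. Dividing by that well's rate can therefore give a ratio near one even for a strongly regulated enzyme. The phenomenon is thinly documented, and each preparation needs its own check.

The proper denominator has to be prepared. Enzyme is incubated with lambda phosphatase in buffer containing 1 mM MnCl₂ for two hours at 30°C, using enough to bring its phospho-blot signal to a minimum. It is then repurified and incubated in kinase buffer with ATP and either active or inactive kinase. Equal amounts are plated beside as-purified and mock-treated enzyme, and a blot confirms that phosphate was removed and replaced.

Fold activation is the blank-corrected rate of rephosphorylated enzyme divided by that of dephosphorylated enzyme given inactive kinase. A fall relative to the mock, reversed by active kinase, indicates probable activation, whereas an unreversed fall may reflect damage. Independence in this assay can be claimed only when verified dephosphorylation leaves the rate intact.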